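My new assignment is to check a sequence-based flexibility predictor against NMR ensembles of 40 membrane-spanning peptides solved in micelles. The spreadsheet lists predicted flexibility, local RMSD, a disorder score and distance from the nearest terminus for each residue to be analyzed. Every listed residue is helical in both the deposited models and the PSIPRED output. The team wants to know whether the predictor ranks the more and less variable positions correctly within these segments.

These profiles arise when many models are calculated from the same NMR restraints and then superposed locally. RMSD is high where the models disagree, whether through motion or a shortage of restraints.

In a protein with mixed structure, much of that variation separates loops from helices and strands. A predictor can then score well just by recognizing those classes, and I would require it to beat a coil > strand > helix ranking. Here, though, every residue is helix, both observed and predicted. That ranking would be constant, its correlation would be undefined, and finding loops could earn the predictor nothing.

So I'll proceed with the ordinary analysis. I'll calculate Spearman's correlation between prediction and RMSD for each peptide, averaging tied ranks, then report the median and test the coefficients against zero with a Wilcoxon signed-rank test. Since helices can fray, I'll also give partial correlations controlling for terminal distance and disorder. Consistently positive values will mean that the predictor ranks ensemble variability within these helices, which answers the team's question.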